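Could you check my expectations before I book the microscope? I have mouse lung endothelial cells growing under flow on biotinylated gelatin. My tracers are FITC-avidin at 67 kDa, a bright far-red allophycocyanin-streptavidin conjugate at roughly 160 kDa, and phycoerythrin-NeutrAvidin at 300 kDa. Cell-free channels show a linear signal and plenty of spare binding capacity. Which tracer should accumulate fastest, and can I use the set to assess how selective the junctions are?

Expect avidin to be fastest, followed by the allophycocyanin conjugate and then the phycoerythrin conjugate. A size ranking fails when tracers take different routes, as when polymer-coated quantum dots appear to pass through cell bodies. Your far-red label is itself a protein, so all three probes are proteins that should share the junctional route. The usual size comparison suits your question.

Perfuse each at about 0.1 µM in 1% albumin and record the luminal intensity, I₀. Every two minutes for twenty minutes, flush briefly and image the captured signal, I. Calculate P = (dI/dt)(V/A)/I₀, with V/A = ab/[2(a+b)] for channel width a and height b. Both intensities must represent tracer amounts in the same segment.

Plot P against size. A decline steeper than free diffusion would explain indicates junctional sieving, although the two larger conjugates may lie close together. Resting deposits will be faint, so finish with 10 nM platelet-activating factor to reveal the leak sites. Avidin should outline the cell borders, while the largest probe should favor corners where three cells meet.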